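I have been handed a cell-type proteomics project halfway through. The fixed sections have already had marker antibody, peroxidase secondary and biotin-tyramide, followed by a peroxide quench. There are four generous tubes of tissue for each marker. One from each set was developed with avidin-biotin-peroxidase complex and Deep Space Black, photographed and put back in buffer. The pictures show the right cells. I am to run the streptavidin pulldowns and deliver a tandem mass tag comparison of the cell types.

Do I have three replicates or four? My instinct says three, because avidin is sitting on the biotin and precipitate might trap protein. But the tag is covalent, whereas avidin needs its fold to hold on. Hot SDS probably destroys that fold, which would explain why such tissue remains usable. Dropping a tube would add about 15% to my standard errors on a mere suspicion.

So I will keep four. I will sonicate each separately in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate and give it a full hour at 99 °C. After clarifying, matching inputs, reducing and alkylating, I will capture at 2% SDS. Every digest gets its own randomized channel.

The evidence is thin for individual proteins, so I still need to look. Do the dark samples fall with their groups on principal components and a clustered heatmap? Are their raw totals comparable? Are their log ratios against unstained tubes within ordinary replicate scatter? Only a consistent excess would make me model staining or drop them.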